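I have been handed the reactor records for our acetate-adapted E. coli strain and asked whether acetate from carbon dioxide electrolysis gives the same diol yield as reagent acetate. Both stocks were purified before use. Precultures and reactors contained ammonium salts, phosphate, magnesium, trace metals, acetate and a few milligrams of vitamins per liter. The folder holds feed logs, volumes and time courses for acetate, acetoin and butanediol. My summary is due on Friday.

Before dividing product by substrate, I need to ask what else these cells could have turned into diols. People often help E. coli tolerate acetate by adding grams of yeast extract, and then the extract can provide nearly all the product. If that had happened here, I would want acetate-free controls to see the damage. I would also ask for new runs in defined medium with vitamins and a starting dose of about 0.9 g/L aspartate, ideally in an ldhA adhE mutant, because arithmetic cannot restore missing conversion.

Reading the recipe again, I find no extract, peptone or amino acids, even in the precultures. Milligrams of vitamins carry too little carbon to matter. This strain is living on acetate, so I have no reason to request supplements or repeat runs.

I will do the standard balance. Acetate consumed is the starting mass plus feeds, minus what remained or left in samples. I will total the acetoin and butanediol formed, allowing for sampling, and divide by that consumption. Then I will compare the two feedstocks against the variation between replicate runs.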